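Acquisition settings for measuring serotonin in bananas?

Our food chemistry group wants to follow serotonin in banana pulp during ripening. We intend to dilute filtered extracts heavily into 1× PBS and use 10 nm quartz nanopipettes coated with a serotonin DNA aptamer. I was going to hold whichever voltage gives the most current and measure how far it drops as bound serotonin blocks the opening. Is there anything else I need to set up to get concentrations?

Change both the voltage and the expectation of a drop. In PBS, this sensor responds at positive pipette bias, where it passes less current, and serotonin makes that current go up. Holding the high-current, negative polarity could leave you with no trend and a bin full of good pipettes.

You may be thinking of the dopamine sensor, whose current does fall at positive bias. The two molecules have the same charge, so neither charge nor a simple picture of blockage gives you the sign.

I would set it up this way:

1. Check that your software reports the voltage of the pipette relative to the bath. Reversed leads swap the branches.
2. Collect full sweeps from −0.5 to +0.5 V in several changes of blank. Include as much extraction solution as your diluted samples will contain, and note the drift at both ends.
3. Sweep a wide series of serotonin standards, working upward from extremely dilute ones until the response levels off. You should see the positive branch rise and the curve become less rectifying.
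4. At +0.5 V, calculate the percentage response as 100 × (current − blank current)/blank current. Plot it against log concentration for each tip. Keep tips whose trend clearly beats drift, even if nothing happens at negative bias.
5. Repeat with a tip carrying a scrambled sequence, to reveal changes unrelated to recognition.
6. Check the extract itself, since behavior established in buffer may be altered by fruit components. A known serotonin spike should read back correctly, two dilutions should agree after correction, and the scrambled tip should stay near baseline. If they don't, dilute further or clean up the extract.

With those checks passed, bring each ripening sample onto the sloping part of the curve, read its increase at +0.5 V, and correct the resulting concentration for dilution.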